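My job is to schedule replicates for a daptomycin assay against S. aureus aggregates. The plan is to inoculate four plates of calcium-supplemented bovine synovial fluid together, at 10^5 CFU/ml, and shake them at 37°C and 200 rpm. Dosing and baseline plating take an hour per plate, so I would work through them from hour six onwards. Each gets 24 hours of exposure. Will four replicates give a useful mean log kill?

Before estimating a variance, I should ask whether these are replicates. They start together but queue for treatment, and anything that goes on changing in a queue makes position a hidden variable. An average then blends different states and reports their differences as noise.

My first plate would be dosed at six hours, when aggregates are typically 5–30 µm across. The last would be dosed at nine, when clumps can be visible. Infected joint fluid can contain either, and daptomycin may not act equally on them. I can't predict the difference, but if there is one, my error bars will swell and my mean may describe neither size.

The timetable therefore has to follow aggregate size. Those hours aren't reproduced in every lab, so I'll first check them with our isolate and this lot of supplemented fluid, in the assay plates. That means looking for clumps and taking SYTO 9 confocal images at two, four, six and nine hours. Then I'll stagger inoculation by an hour per plate, using fresh inocula, so that each is ready when I reach it. For the microscopic series, ready means most cells in 5–30 µm aggregates and no visible clumps. If a plate in that series clumps, I'll restart it with a shorter incubation. A second series will wait for visible clumps. I'll estimate scatter and replicate numbers within each series, and see both means before making any general claim about daptomycin.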